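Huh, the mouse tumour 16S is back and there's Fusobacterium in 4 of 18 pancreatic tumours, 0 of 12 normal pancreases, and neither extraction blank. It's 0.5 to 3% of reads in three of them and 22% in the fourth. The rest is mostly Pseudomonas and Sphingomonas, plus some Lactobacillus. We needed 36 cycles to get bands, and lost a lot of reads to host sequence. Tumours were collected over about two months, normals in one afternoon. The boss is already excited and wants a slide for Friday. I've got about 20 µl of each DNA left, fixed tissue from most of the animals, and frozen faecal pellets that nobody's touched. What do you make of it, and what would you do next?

I'd treat it as a lead, but contamination is still my best bet. Needing 36 cycles, losing reads to host and finding mostly Pseudomonas and Sphingomonas all suggest very little bacterial DNA over a reagent background. Even 22% could be a handful of molecules. Minor contaminants, at a copy or fewer per PCR, enter reactions by chance, so absence from two blanks means little. Also, 4 of 18 against 0 of 12 isn't significant (Fisher's p is about 0.13), and the tumours had two months of opportunities for contamination that the normals didn't.

Fusobacterium isn't a typical kit contaminant, though. It could come from a handler's mouth, neighbouring samples or gut contents at dissection, or it could really be there. Today, check the raw read counts and whether the four share a collection date, cage, operator or extraction batch. BLAST the variants and ask whether human oral or colorectal samples shared the run. One identical variant, with the weak positives beside the strong one, would suggest spillover.

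If the same Pseudomonas or Sphingomonas variants dominate both blanks, compare Fusobacterium with whichever is most abundant in each tumour. Above that level it's unlikely to be reagent background, below roughly a fifth it's indistinguishable from background, and between is provisional. Probably only the 22% tumour will survive. The cutoff varies with reagents, so check it on about five separate PCRs of a blank. Passing doesn't exclude dissection contamination or spillover.

Next, run a validated Fusobacterium qPCR and total 16S qPCR on all 30 extracts and the blanks, in duplicate at 2 µl each. That uses 8 µl. Check that the assay covers your variant, and test it first on standards spiked into mouse DNA. A negative with good sensitivity points to a stray molecule or contamination during library preparation or sequencing. A reproducible positive only places it in the extract.

For independent evidence, do blinded FISH or RNAscope on the four positives, some negative tumours and normals, with control probes. Bacteria within the tissue would be much more persuasive. Test the pellets too, extracting them separately. A matching variant gives a plausible source, though a negative doesn't exclude oral carriage. If it holds up, collect tumours and matched controls on the same days, with dissection blanks.

For Friday, show Fusobacterium and top contaminant read counts for every animal and blank, with collection dates, under "Fusobacterium reads in 4 of 18 tumours, validation pending". Warn the boss beforehand that it could still disappear.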